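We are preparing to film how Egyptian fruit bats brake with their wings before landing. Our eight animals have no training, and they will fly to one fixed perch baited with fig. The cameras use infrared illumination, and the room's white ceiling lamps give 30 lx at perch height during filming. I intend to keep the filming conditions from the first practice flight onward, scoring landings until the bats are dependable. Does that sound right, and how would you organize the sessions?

Yes, train under your filming conditions throughout. Matching the test setup becomes a problem when it means introducing untrained fruit bats to a room in near darkness, around 1 lx or less. There they may fail to learn the perch's location, probably because they cannot see the layout well. Your ceiling lamps supply 30 lx of visible light, which is about what one would choose for teaching the task anyway. A single training stage will do.

1. Settle the perch and camera positions before the first flight. Mark the perch's place so that it can be restored after cleaning and stays within your calibrated filming volume.
2. Put some fig in ventilated, closed containers elsewhere in the room, so the perch is not the only source of the smell.
3. With the lamps at their usual setting, give the bats free run of the room until they have found the reward and eaten it.
4. Begin formal trials, changing the release location among them. Allow three minutes of rest after landings.
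5. Work out each animal's daily success as trials ending on the perch divided by total trials. Include landings that follow more than one approach, but flag the direct ones, since you may want to analyze their braking separately.
6. Consider a bat ready when it has scored at least 80% on two consecutive days. Individuals will differ, so advance them according to their scores.
7. Start filming that bat at its next session, with the same lamps, layout and reward.

Keep scoring during filming so that you notice any decline from fatigue or loss of appetite. In your methods, report the illumination and describe the behavior as landing on a familiar perch with both vision and echolocation available.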